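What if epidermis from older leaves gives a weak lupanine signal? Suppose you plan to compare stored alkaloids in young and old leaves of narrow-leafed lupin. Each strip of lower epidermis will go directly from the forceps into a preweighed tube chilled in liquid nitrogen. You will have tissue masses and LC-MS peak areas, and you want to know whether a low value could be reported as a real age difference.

A low value can be reported once it passes ordinary analytical checks. The time to distrust a depleted lupin peel is after incubation. In one high-alkaloid cultivar, lower epidermis kept in B5 with sucrose and labeled lysine is almost emptied of alkaloids within six hours, for reasons that remain unsettled. That is why tracer work defaults to feeding whole leaves before dissection. Your strips go straight into the cold, leaving no incubation during which that loss could occur. Peeling first is the right way to measure what they hold.

1. Collect young and old leaves from the same plants at the same time of day, so that each plant provides a matched pair.
2. Peel the lower surface, reject strips carrying green mesophyll, and freeze each good strip immediately. Freeze the remainder separately if you want it for comparison, remembering that it includes the upper epidermis.
3. Determine tissue mass without thawing. If strips are too light to weigh reliably, pool several from the same plant and age class.
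4. Grind the tissue frozen and extract all samples alike, adding the same amount of internal standard to each.
5. Run the extracts in random order alongside an extraction blank and lupanine calibration standards.
6. For any weak sample, inspect the internal standard. If it is also weak, investigate recovery, injection or ion suppression. If it is normal, accept the reading, marking values below the quantification limit as such.
7. Divide the amount of lupanine by tissue mass and compare ages within plants.

These values describe how much alkaloid was present at sampling. They do not identify where it was made, which your comparison does not require. Keep the collection procedure, and report a consistent difference that passes these checks as a difference in epidermal lupanine content.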